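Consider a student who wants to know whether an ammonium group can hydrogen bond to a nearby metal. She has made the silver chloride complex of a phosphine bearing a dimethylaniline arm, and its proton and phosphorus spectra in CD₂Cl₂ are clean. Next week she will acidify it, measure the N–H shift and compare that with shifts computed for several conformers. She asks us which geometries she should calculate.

Such spectra describe a silver complex only while silver stays on phosphorus, and the acid's anion governs that. Triflic acid can precipitate AgCl even cold, leaving a phosphonium salt. So she should add one equivalent of HCl over dry ice, because extra chloride apparently holds silver as a soluble dichloroargentate. She should start at −70 °C, then warm no further than −50 °C to see Ag–P splitting with protons decoupled. Then she can model that zwitterion, a tentative assignment, with both N–H···Ag and N–H···Cl contacts. Her shift alone may not separate them.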